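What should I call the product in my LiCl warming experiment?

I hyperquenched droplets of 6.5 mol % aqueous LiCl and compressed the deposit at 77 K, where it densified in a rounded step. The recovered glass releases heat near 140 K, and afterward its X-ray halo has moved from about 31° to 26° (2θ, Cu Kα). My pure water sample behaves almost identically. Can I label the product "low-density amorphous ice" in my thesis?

Compare the glass transitions before and after the exotherm, and then choose your label. A salt-dominated glass becomes mobile and sheds its densification at nearly the temperature where water transforms, so simple relaxation can produce all three of your observations.

Pressure-anneal a sample by warming to 175 K at 1.9 GPa, decompressing at 140 K to 0.15 GPa, and quenching. Scan at 30 K/min just past the exotherm without crystallizing it, hold near 128 K for 30 minutes, cool, and rescan. Run a concentrated solution too.

A transition near 120 K, replaced by a different one on rescanning, supports polyamorphism. One large transition near 140 K in both scans, matching the concentrated solution, indicates relaxation. The first scan matters most, because some polyamorphic samples also rescan with a large 140 K step. Cross-check with diffraction every 2 K, looking for coexisting halos versus smooth drift.

At your composition I expect relaxation, in which case write "relaxed glass." Results are mixed between labs, though, so check your own preparation.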